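How long must you wait before saying that something doesn't work? Give a weakened Pseudomonas mutant its missing gene on a plasmid, and in bean leaves it may still lose to wild type on day four, yet draw level by day fourteen. Altered gene dosage possibly explains the lag.

Or take Yoda1, a drug that makes red cells lose water. It acts within minutes in calcium-rich saline, but takes hours in culture medium, probably for want of calcium. Check early and you'll dismiss it. Both the plasmid and the drug get blamed for the observer's impatience.

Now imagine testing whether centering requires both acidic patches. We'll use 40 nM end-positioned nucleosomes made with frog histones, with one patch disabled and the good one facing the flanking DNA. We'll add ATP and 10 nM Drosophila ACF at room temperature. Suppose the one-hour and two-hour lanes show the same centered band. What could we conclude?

Notice that our evidence of finality is two neighboring time points, and a sufficiently slow process looks motionless between them. Those lanes are our day-four leaves, and the low enzyme concentration is our culture medium, though only the reasoning carries over. We could say that the octamer reaches the middle. Saying that it stays there would hide the very defect we're seeking.

In fact, these octamers head on toward the far end. With fewer remodelers than nucleosomes, that takes overnight to days, probably because the population equilibrates slowly, so the intermediate masquerades as the product. Keep sampling, at 4, 17, 48 and 90 hours. Carry a no-ATP tube just as long. And run 100 nM ACF alongside, starting at 15 seconds, to see where your slow reaction is likely heading.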